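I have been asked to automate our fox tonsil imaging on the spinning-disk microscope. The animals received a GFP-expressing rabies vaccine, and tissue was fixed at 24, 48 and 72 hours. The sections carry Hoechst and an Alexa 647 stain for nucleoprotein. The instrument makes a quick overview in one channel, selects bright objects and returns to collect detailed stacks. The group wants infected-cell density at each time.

My most consequential choice is the overview channel, because anything missed there never gets a stack. GFP is tempting, and at 24 hours it should find the same cells as nucleoprotein (N). From 48 hours, though, N builds up and some heavily stained cells have no visible GFP. A green trigger could pass my setup checks on early tissue, then skip late cells and suggest that the infection was clearing.

So I will trigger on Alexa 647. Within the stacks, I will accept any nucleated cell whose cytoplasmic N exceeds the level set by unvaccinated and secondary-only controls. GFP gets its own output column and plays no part in acceptance. Density will be accepted cells divided by the whole volume screened, including tiles that triggered nothing.

I have no trustworthy correction factor, since the mismatch has only been described qualitatively. I will export the GFP-negative share for every fox and inspect those cells for cytoplasmic inclusions, flagging debris. I should also tell the group that lingering N does not prove virus production.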